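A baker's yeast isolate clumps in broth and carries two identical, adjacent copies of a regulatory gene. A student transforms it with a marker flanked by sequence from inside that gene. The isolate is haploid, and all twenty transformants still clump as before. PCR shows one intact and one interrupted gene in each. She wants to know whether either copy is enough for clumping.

Locate every insertion first, pairing a primer beyond the insertion site with one upstream of the duplication for copy one, or spanning the junction for copy two.

To see why, let copy two receive a fraction q of recovered insertions. Then n independent clones all miss it with probability (1 − q)^n. Identical sequence does not make q one half, and as q approaches zero, that probability approaches one. Twenty clumping clones could therefore all retain the copy responsible. If either knockout is absent, try targeting that copy's unique neighboring sequence before claiming redundancy.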